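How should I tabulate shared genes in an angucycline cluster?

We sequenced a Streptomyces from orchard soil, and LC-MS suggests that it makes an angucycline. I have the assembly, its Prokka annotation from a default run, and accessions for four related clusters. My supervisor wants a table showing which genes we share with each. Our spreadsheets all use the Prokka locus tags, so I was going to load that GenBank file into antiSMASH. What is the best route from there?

**Best answer**

Load the nucleotide FASTA instead:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir orchard orchard.fna`

Default Prokka drops coding sequences that overlap predicted RNAs, so one dubious tRNA, even on the opposite strand, can cost you a whole enzyme gene. Switching on gene finding won't rescue your GenBank file, because antiSMASH skips that step for annotated records.

Run the four relatives from DNA too, keeping their curated names and functions. Match genes by protein similarity and order, then add your locus tags by coordinates and strand, flagging disagreements.

Search for each missing gene with tblastn and look between its expected neighbours. If you find a lone tRNA in a gene-sized gap, read Prokka's log or rerun with `--cdsrnaolap`. Favour a complete, conserved reading frame over an antisense tRNA with mismatched stems and better counterparts elsewhere.

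Label cells present, present with an annotation conflict, disrupted, absent, or unresolved if the sequence ends too soon. How often this loss happens is unknown, but your flagged disagreements will help show whether it affected you.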